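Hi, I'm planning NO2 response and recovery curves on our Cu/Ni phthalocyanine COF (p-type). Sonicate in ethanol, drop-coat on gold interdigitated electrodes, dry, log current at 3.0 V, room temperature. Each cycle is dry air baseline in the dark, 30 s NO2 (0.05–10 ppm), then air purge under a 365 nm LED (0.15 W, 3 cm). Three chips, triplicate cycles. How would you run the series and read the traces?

Let's follow the NO2 from the cylinder. Some sticks to the regulator and tubing, and the rest must displace the air in the chamber. A 100 mL chamber at 200 mL/min has a mixing time of about 30 s, which would dominate our trace. So we use a small cell, short PTFE lines and a preconditioned stream switched close to the chip at constant flow.

At the film, NO2 withdraws electrons and adds holes, so the current rises. Some stays in the pores or binds strongly, and we would see that as baseline creep. During the purge, 365 nm light helps release it. That light can also split gaseous NO2, but at this power photolysis should take roughly a minute or longer, so a fast purge removes the gas first.

Could the LED lower the current by itself and fake recovery? It could strip adsorbed oxygen, although photocarriers and mild warming push the other way. To mislead us, the drop would have to rival the NO2 signal. That is unlikely at ppm levels for such a strong dopant, though more plausible near 0.05 ppm. Our return to darkness also checks it, because a reversible light effect would fade and expose any remaining NO2 signal. One air-only cycle per chip gives us its size.

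So we can run this as planned. We settle each chip at 3.0 V, record that blank and a dark purge for comparison, then step upward from 0.05 to 10 ppm, repeating a low concentration at the end to check carryover. We plot (I − I₀)/I₀ at 30 s against concentration, using the preceding dark baseline, and call it a fixed-time response because it may not have reached equilibrium. We report UV-assisted recovery as the time to lose 90% of the blank-corrected signal. We should see rises that grow with concentration, perhaps flattening at the top, and substantially faster recovery under UV.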